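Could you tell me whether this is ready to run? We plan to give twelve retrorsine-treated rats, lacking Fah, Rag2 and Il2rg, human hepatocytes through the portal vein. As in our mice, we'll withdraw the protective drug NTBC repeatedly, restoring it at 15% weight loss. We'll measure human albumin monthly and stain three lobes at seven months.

Rejection is the obvious fear, but your hosts lack functional T, B and natural killer cells. I'm more concerned that one of your numbers has changed species. A predictor tuned on one group makes the next seem more similar than it is. Chemists meet this when they estimate a salt's reaction with aluminum from its exposed fluorine: scaled from a similar salt, the estimate can be tenfold too high, probably because other reactions compete.

Your predictor is weight, and it credits rats with a mouse's endurance. Without NTBC they survive about ten days, against four to eight weeks, so expect to lose most or all before the graft matures.

Weight doesn't reliably follow liver injury in these rats, so rescue them by date. Starting a week before transplantation, alternate seven days at 0.2 mg/L NTBC with four at 5 mg/L. The low dose still needs its time limit, since nine-day phases kill about half. Rescue an ailing rat early, but never keep a healthy-looking one waiting.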